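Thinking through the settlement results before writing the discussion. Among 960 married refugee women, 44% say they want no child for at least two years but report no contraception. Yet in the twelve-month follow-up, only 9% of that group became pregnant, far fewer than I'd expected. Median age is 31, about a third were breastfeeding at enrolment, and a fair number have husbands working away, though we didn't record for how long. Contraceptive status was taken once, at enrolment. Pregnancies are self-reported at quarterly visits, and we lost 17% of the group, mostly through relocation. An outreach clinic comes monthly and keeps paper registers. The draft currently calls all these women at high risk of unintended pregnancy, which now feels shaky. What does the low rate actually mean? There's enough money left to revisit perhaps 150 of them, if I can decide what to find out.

My best reading is that many of these women had little exposure to pregnancy, so I'll replace "high risk" with "wanting to delay pregnancy and reporting no contraception at enrolment". Several explanations probably overlap:

1. Absent husbands, infrequent sex, postpartum amenorrhoea and some infecundity reduced exposure. I need months at risk as the denominator.

2. Some started contraception later, concealed it or didn't think to mention it. A general question can miss even implants and injectables, though not in every setting, so I'll check whether we asked about each method at enrolment. The clinic registers can show unreported use, with consent for linkage, though they'll miss other sources.

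3. Quarterly self-reports missed miscarriages, abortions and early pregnancies at the last visit. A revisit will recover some.

Attrition can't plausibly explain it alone. Of about 422 women, 72 were lost, and even if 30% of those conceived, the overall figure would be only about 13%.

First I'll split pregnancies by breastfeeding, husband's absence and age, which costs nothing. A much higher rate among non-breastfeeding women with resident husbands would support the first explanation, while a similarly low one points to the others.

Then I'll revisit everyone who conceived, roughly 32, and a random 118 others, weighting accordingly. A private monthly calendar, anchored to local events, will cover husband's presence, sex, menses, each method and pregnancy outcomes. I'll name and describe every method even to women who say they used nothing, and get insertion or injection dates to see who was already protected at enrolment. If recall is poor, I'll report the stratified rates. Either way, low exposure doesn't mean no need, since husbands return and amenorrhoea ends.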